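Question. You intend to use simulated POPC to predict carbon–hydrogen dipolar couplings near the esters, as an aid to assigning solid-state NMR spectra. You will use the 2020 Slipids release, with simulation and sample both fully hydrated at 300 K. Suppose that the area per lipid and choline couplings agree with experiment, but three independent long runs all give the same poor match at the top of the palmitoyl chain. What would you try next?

Model answer. The first instinct is to run longer, but the same mismatch in three independent runs points to a systematic error.

The failure is local, and lies immediately beside a region that was specially fitted. Parameters that improve one stretch of a molecule also influence the conformations available to the next, so error can be relocated while overall packing remains correct.

In this case the fitted stretch is the headgroup and glycerol, and the palmitoyl chain is sn-1. Trusting the prediction could lead one to assign two couplings to a carbon that has only one, or to blame a sound sample.

The update is known to roughly quadruple the sn-1 order error in POPC, split its C2 and C3 hydrogens and level the two esters, without changing area per lipid. The probable reason is a change in how the chains leave glycerol.

I would next try the original release, under identical settings with 1.4 nm cutoffs. For each hydrogen I would calculate S = ⟨3cos²θ − 1⟩/2, where θ is the angle between its C–H bond and the bilayer normal. Spurious sn-1 differences above 0.02 should disappear. As a structural check, the sn-1 ester should now lie deeper than sn-2 beyond block-averaged uncertainty. If both hold, I would use the original for the palmitoyl assignments, while stating that its glycerol is less accurate and that neither version fully captures the top of sn-2.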